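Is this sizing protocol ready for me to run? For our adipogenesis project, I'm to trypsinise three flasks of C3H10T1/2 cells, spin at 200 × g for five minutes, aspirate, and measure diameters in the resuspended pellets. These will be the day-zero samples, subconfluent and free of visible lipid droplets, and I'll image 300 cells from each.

One fraction will stand for the whole population. That fails when a subgroup behaves differently during cleanup and gets thrown out. Clumping bacteria, for instance, shear off roots during rinsing and end up undercounted.

Differentiated cultures invite this error. Their adipocytes can float, as in this line, or pellet, as in six-day OP9 cultures, and since the reason is unknown, both fractions need inspecting. Aspirating floaters would pull the measured diameters down.

Floating, however, requires lipid to fill around two fifths of a cell. My cells will have no visible droplets, so there is no buoyant subgroup to lose. They are ordinary stromal cells, denser than the medium. The protocol is ready, and I'll spin, aspirate and size the pellets as written.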